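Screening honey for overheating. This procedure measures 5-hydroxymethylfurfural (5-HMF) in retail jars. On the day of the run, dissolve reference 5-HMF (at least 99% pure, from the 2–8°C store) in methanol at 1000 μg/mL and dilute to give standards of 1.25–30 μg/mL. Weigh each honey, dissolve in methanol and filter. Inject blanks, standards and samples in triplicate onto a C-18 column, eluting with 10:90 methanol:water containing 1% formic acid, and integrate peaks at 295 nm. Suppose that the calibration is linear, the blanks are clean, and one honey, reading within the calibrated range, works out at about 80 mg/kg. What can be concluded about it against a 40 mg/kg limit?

The detector responds to anything absorbing at 295 nm at the retention time of 5-HMF, so the first question is what a honey without 5-HMF would show. Sugars barely absorb there, but phenolics and other furans do, and clean solvent blanks cannot exclude them. However, a co-eluting compound would have to supply half the peak to bring this jar down to the limit. That is unlikely for a well-shaped peak at the right retention time, since 5-HMF absorbs strongly and most honey phenolics are retained longer on C-18.

Methanol could also cause trouble, by dissolving honey incompletely or broadening an early peak in this weak mobile phase. Incomplete extraction would make the result low, and the standards share the injection solvent, so neither plausibly creates a twofold overestimate.

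The more substantial concern is what the 5-HMF means. It forms from sugars during long or warm storage as well as during heating, and can arrive in added invert syrup. Any of these could account for 80 mg/kg.

You can conclude that this honey contains about twice the permitted 5-HMF and fails a 40 mg/kg limit, by a margin well beyond ordinary analytical error. Report it as consistent with overheating or prolonged warm storage, without assigning the cause. Before formal action, confirm the peak by its UV spectrum, with a maximum near 284 nm, and check the label, because honey of declared tropical origin is commonly allowed 80 mg/kg.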